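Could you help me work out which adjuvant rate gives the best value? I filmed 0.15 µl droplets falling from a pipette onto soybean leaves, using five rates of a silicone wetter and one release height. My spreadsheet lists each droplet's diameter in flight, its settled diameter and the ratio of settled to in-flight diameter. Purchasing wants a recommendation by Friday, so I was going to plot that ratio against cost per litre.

First replace the ratio with wetted area, A = πD²/4, using each settled diameter D and assuming roughly circular footprints. Pipetted droplets can hold bubbles, more often at higher wetter rates. These swell the in-flight diameter, so your ratio could make the best spreader look like wasted money.

Since liquid volumes match, rank by A and compare each step's extra area with its extra cost. If you want a ratio, divide D by (6V/π)^(1/3), which is 0.660 mm. Evidence for the bubbles is limited, so check your footage, and confirm with nozzle sprays before buying.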